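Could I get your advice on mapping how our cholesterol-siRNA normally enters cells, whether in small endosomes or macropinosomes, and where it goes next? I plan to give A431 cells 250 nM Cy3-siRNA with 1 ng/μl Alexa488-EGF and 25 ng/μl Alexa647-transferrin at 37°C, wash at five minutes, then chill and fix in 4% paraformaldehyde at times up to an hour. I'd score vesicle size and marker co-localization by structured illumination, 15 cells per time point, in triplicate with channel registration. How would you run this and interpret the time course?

In the medium, cholesterol-siRNA can bind lipoproteins or insert into the plasma membrane, so serum conditions should match normal use. At the membrane it encounters a larger problem. The EGF dose is 1 μg/ml, roughly ten times what already drives vigorous ruffling and macropinocytosis within minutes in receptor-rich A431 cells. Surface siRNA will be swept into vesicles created by the marker. Transferrin enters constitutively and should redirect little.

Washing leaves membrane-bound siRNA that continues entering, blurring the pulse. Internalized material can recycle, degrade or escape, and permeabilization after fixation can extract it. The final score therefore describes retained Cy3, largely missing cytosolic siRNA. These effects limit timing and quantitation, whereas EGF changes the route itself.

As planned, the experiment will probably show large siRNA- and EGF-positive vesicles and overstate normal macropinocytosis. Run the main series without EGF, using siRNA alone and with transferrin or 70 kDa fixable dextran, at 5, 15, 30 and 60 minutes. Identify later compartments with EEA1 and LAMP1 staining, checking Cy3 retention, and keep EGF as a separate positive control. Early dextran-rich vesicles above roughly 0.5 μm, suppressed by EIPA, support macropinocytosis. Small transferrin-positive puncta support conventional endosomal uptake, and increasing LAMP1 overlap indicates late endosomal or lysosomal delivery.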